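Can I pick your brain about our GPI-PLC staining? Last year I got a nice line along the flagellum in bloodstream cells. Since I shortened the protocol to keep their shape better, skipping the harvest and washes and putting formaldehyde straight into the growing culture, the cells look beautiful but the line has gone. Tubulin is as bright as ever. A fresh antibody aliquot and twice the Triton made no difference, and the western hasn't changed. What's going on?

My best bet is that you're now fixing the cells warm. GPI-PLC sits beneath the VSG coat, and fixation at 37°C can abolish its staining, probably by cross-linking the coat into a barrier that Triton can't open. Cold fixation seems to leave gaps for antibodies, and your old washes probably cooled the cells. Tubulin stains either way, and the western wouldn't change.

Next likeliest is the medium. Serum proteins and amino acids consume formaldehyde, so GPI-PLC could be left loose enough for Triton to extract. Cross-linked serum proteins or a longer time in fixative could also hide the epitope.

Chill the cells before they meet fixative. Dilute the culture with five volumes of ice-cold PBS containing 10 mM glucose and 40 mM sucrose, give it one gentle spin (800 g for 10 minutes at 4°C) and resuspend in the same cold buffer. Add an equal volume of ice-cold 6% methanol-free formaldehyde and fix for 10 minutes on ice, since even room temperature may weaken the signal. Quench with 0.1 M glycine, wash and settle onto poly-L-lysine slides. You can then stain at room temperature.

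To check, split one culture three ways: your old protocol, your new one and this cold version. Stain each with and without 0.1% Triton for five minutes, include a secondary-only control, and keep exposures identical.

If the cold version works, adopt it, since a single spin should preserve shape much better than repeated washes. Fixing washed cells at 37°C alongside will separate temperature from medium. If omitting Triton restores the line in cells fixed in medium, extraction is your answer, and you can keep fixing in the flask and skip detergent, which GPI-PLC staining doesn't need. If only the old protocol works, add a cold wash to remove leftover serum. If even the old method fails, replace the formaldehyde and check the secondary. Chilling is unlikely to create the line, but you can check with a fluorescently tagged version in live cells.

Whichever route you take, keep glucose in any washes before fixation, because bloodstream forms quickly lose their shape without it.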